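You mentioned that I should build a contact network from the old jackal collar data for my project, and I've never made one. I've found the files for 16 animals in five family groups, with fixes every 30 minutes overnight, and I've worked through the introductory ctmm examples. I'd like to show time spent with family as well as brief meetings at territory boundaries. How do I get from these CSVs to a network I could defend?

Build it from simultaneous fixes using spatsoc and igraph. Use ctmm for screening outliers, mapping territories and looking for boundary meetings between fixes.

Combine the CSVs into one table of animal, family, UTC time and UTM coordinates. Remove duplicates, the first night after capture and anything after death or collar loss. Chart who was tracked when, because pairs that never overlapped are unknown rather than zero. Define nights from noon to noon so midnight doesn't split them.

Match fixes with group_times at five minutes, then find pairs with edge_dist at 50 m, repeating at 25 and 100 m. Try one family first, where the breeding pair should stand out.

Make two sets of edges. Within families, use the proportion of shared raw fixes spent together, since smoothing each track separately can pull companions apart. Between families, count encounters per 100 jointly tracked nights, merging consecutive contacts into one event. Repeat that count on ctmm predictions for every minute overnight, checking each pair for encounters lost as well as gained. Plot each encounter on the territory map, watching for carcasses or water. Draw the network with nodes coloured by family and the two edge types styled differently.

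To defend it, bootstrap whole nights for intervals, and compare contacts with those obtained after shuffling each animal's nights within season, which shows what shared space alone would produce. Present observed boundary meetings as minimum counts, since most short ones will be missed. List interpolated ones separately as possible meetings, because a jackal can stray far from its predicted path in 30 minutes. If there are only a handful, map and describe them individually.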